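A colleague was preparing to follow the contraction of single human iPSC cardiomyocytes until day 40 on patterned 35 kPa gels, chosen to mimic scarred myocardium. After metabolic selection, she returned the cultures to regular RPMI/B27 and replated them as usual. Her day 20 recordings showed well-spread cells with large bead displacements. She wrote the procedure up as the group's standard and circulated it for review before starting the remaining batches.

Those early recordings cannot validate the feed. Glucose flatters cells at day 20, yet they tend to fade and die earlier afterwards, particularly on gels this stiff. Delete the return to regular medium. From selection through replating to day 40, use glucose-free RPMI 1640 containing 4 mM sodium DL-lactate, glutamine and B27 with insulin, renewed on alternate days. The cells need no recovery period. Because not every lab sees this advantage, compare force and survival in both feeds through day 40 before making either the group's standard.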